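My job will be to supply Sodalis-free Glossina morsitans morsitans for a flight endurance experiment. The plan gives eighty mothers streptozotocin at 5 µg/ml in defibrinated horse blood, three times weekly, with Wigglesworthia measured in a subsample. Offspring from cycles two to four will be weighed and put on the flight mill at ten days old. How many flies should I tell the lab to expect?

Eighty mothers times three cycles gives a ceiling of 240. But that arithmetic borrows the birth rate of untreated animals, and my only justification would be that their essential symbiont survives. That excludes just one route to infertility. Anything fed to an animal also reaches its own tissues, which may fail while its bacteria carry on.

Here the tissue I depend on is the ovary, and I need it to work for four cycles. Streptozotocin at 2.5–20 µg/ml causes ovarian atrophy in these flies, with no deposition after cycle one. Wigglesworthia density doesn't change, so this is probably direct toxicity, though the mechanism is unknown. My honest forecast is therefore no flies for the mill. We would pass over the only pupae produced and wait for more, reassured by normal symbiont readings.

I'll rewrite the plan around 0.5 µg/ml, since continuous feeding at that level keeps mothers productive and still gives offspring without Sodalis. It goes into every meal, about 48 hours apart, from emergence through reproduction, with mating on day three or four. I'll keep the first pupae as well, label each cohort by cycle, and let Sodalis qPCR and culture decide which are usable. I'll book the mill once I have compared second-cycle larvae per surviving mother with untreated controls.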